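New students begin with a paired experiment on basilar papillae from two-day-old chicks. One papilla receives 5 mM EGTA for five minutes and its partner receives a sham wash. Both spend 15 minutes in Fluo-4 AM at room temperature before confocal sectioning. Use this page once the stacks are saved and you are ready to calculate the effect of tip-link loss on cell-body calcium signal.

1. View each cell from the side and find the bright apical puncta. They appear to be organelle-bound dye, survive this gentle loading protocol, and do not fade when tip links break, so including them understates the effect.
2. Measure only between the soma's midpoint and the inside of its basal pole, where fluorescence follows cytosolic calcium. Should puncta reach that region, start lower in both papillae to keep them comparable.
3. Divide mean intensity by the sham average. Expect roughly one half, and inspect for stray puncta if little changes.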